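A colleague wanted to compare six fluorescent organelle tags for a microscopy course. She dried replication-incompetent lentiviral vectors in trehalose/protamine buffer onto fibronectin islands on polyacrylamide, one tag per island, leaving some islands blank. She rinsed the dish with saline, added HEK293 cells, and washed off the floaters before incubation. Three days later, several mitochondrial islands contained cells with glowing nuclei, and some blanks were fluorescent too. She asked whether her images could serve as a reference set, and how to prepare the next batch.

Images like these arise when vector, or a cell carrying it, reaches the wrong island. Left undisturbed, dried vector appears to stay largely on the surface and transduce the cells that land on it. A rinse may loosen vector or weakly attached cells and sweep them across the narrow gaps. Her two washes, although routine elsewhere, are therefore the first suspects. Position no longer reliably identifies the tag in her images, so she should make a new set as follows.

1. Print each tag in duplicate, with distinguishable tags side by side, and retain the blanks.
2. Hold the dishes on ice and use them that day, since freezing substantially reduces transduction.
3. Gently add cells in complete medium directly to the unrinsed array, at about 40% confluence.
4. Let the dish stand still for 30 minutes at room temperature.
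5. Carry it smoothly to 37 °C and 5% CO₂ in that same medium. The floaters can stay, because polyacrylamide gives them nowhere to grow between islands.
6. Image after two to three days. By the fourth, HEK293 cells form mounds that detach easily.
7. Estimate contamination by dividing the fluorescent cells on the blanks by all cells on the blanks.

An occasional stray cell is still to be expected. If there are many, she should look at pipetting, sloshing and overgrowth before considering a wash. Changing the medium for microscopy is fine once the array is established.

The advice against rinsing rests on one laboratory's qualitative experience with these cells and this surface. The explanation is untested and the size of the effect is unknown. She can check it by seeding rinsed and unrinsed dishes from one print run, and should restore a rinse only if it gives cleaner islands.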